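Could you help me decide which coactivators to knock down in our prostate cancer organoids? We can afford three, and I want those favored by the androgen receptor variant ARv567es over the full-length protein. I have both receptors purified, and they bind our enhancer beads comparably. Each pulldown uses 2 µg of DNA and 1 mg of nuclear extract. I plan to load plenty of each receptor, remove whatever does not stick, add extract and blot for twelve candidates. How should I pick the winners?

Find a separate input for each receptor by titrating recovery of a known coactivator, and only then rank your candidates. Generous loading can reduce recovery, even below the DNA's calculated capacity and with unbound receptor removed. Comparable DNA binders can have optima several-fold apart, so you could overload the variant and discard its best partners.

Here is how I would proceed.

1. Settle the volume, incubation and washes, and keep your DNA and extract amounts fixed. Include androgen for the full-length receptor.
2. Select an established coactivator of both proteins as your benchmark, ideally outside your twelve, so that you do not tune the assay to a favorite.
3. Carry each receptor through extract incubation and all washes at twofold intervals from 0.06 to 4 µg. Include a no-receptor sample. This is the step that matters most, and a DNA-binding curve cannot replace it.
4. Probe for the benchmark, another known coactivator and retained receptor, using an antibody to the shared amino terminus. For a loading control, use a protein that binds the DNA beads regardless of receptor.
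5. Take each receptor's lowest input with near-maximal benchmark signal above the blank. Widen the range if the best signal is at an edge, and make sure the other coactivator recovers well. Unequal amounts are acceptable. If bands are faint, try less receptor as well as more.
6. Perform three independent pulldowns at the selected inputs, running the isoforms on the same gel. Record absolute recovery and (candidate signal − no-receptor signal) / receptor remaining after the final wash.
7. Advance candidates whose preference for the variant persists at neighboring inputs and in chromatin immunoprecipitation. The ratios can depend on dose and do not measure affinity.

If you need matched occupancy, match where neither receptor has passed its peak. Evidence for the decline is narrow, and sequestration by released receptor is only a possible cause. Your own curves will show whether this variant is affected. Repeat them whenever the factor, template or extract changes.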